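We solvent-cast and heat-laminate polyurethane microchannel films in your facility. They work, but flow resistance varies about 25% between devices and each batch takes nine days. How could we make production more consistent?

I'd target channel height first. Resistance in shallow channels scales roughly with its inverse cube, so 8% variation would explain your spread.

1. Measure heights before and after lamination on about ten devices, including high and low performers, to separate casting variation from collapse.
2. If casting varies, fix the solution concentration and mass per area, and use a level, covered mold.
3. If lamination varies, use rigid spacers, a thermocouple beside the film and the lowest temperature that seals. If channels still flatten, try heat-pressing the dried film before demolding, which can stiffen it. This may not help polyurethane, so compare a few cross-sections after lamination.
4. Dry to constant mass, since residual solvent softens channels. Gentle vacuum drying after the initial evaporation may also save days.
5. If heights match, inspect the ports, and retest with degassed fluid at fixed temperature and soak time.

For the biggest time saving, try hot embossing extruded thermoplastic polyurethane film, which eliminates solvent drying.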